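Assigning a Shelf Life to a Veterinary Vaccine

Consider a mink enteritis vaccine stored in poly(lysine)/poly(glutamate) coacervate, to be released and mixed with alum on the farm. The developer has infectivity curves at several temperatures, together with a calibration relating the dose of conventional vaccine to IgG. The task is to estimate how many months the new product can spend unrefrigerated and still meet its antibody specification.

A shelf life depends on the starting response as well as its decline. Converting surviving infectivity to IgG through the conventional calibration assumes that both products start level. Expect instead that the coacervate product starts lower, before any warming or loss of titer. Its polypeptides remain after release and probably hinder the response, possibly through epitope masking or competition for alum. They should earn no credit as an additional adjuvant.

First compare fresh, unheated coacervate-derived vaccine with conventional vaccine at matched antigen and alum doses, including conventional vaccine in release solution. Divide the coacervate group's geometric mean IgG titer by the conventional group's, and require the lower confidence bound to exceed a margin chosen in advance. If the product misses its specification on day zero, excellent thermal stability cannot give it a shelf life. If it passes, establish the dating with antibody responses to aged samples.

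This expected shortfall rests on little evidence, so no standard correction factor exists. Lower IgG also does not by itself demonstrate lost protection.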